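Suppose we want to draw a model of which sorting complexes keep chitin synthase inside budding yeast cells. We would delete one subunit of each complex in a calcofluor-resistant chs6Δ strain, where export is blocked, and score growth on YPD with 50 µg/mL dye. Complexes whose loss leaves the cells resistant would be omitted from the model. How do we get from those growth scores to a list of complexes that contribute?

Omitting a complex assumes that resistance means unchanged chitin. But growth falls only past a threshold, so partial restoration can score as resistant on YPD, and a real contributor vanishes from the model. Doubling the dose may add false contributors, on limited evidence.

Therefore also score buffered synthetic complete medium with 50 µg/mL calcofluor, where weak suppressors can show partial inhibition. Include dye-free plates, the parent and a known weak suppressor, since backgrounds may differ. Measure chitin before including or excluding a complex, and check the synthase's location separately before claiming retention.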